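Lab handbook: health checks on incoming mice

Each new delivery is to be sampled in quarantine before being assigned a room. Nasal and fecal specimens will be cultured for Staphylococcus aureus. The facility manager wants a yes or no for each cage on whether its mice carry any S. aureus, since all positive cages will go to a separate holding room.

Strain typing matters when carriage is to be credited to a strain you administered. After a low nasal dose, purchased mice can yield a different S. aureus of the same multilocus sequence type, making failed colonization look successful. Here the question is whether any S. aureus is present. Every strain sends a cage to the same room, so culture and a species test are sufficient.

1. Collect nasal and fecal specimens on arrival, because carriage need not show at both sites.
2. Use fresh supplies and change gloves between cages, so that one positive cage does not contaminate the next sample.
3. Plate on selective medium alongside a known positive and an uninoculated plate, to show that the medium supports growth and is clean.
4. Confirm suspect colonies with a species test, because other staphylococci can look similar.
5. Record cages without confirmed colonies as "not detected," since a screen can miss carriage.

Send every cage with a confirmed isolate to the separate room, and close the report without spa typing or genome sequencing.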